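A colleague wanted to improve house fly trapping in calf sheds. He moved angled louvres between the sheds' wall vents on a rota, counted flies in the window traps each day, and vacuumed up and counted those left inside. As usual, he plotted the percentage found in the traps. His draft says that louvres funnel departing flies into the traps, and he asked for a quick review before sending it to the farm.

Those vents are also how flies get in. With fewer flies left indoors, the trapped percentage can jump 20 points while the traps gain nothing. He should compare trap, shed and total counts per shed-day, estimating louvred-to-open ratios with confidence intervals and allowing for shed and date. Funnelling is plausible if trap catches rise and totals hold. If only shed counts fall, better capture is unproven and exclusion is possible. Support comes from limited mosquito work with inconsistent results across labs, so he must check these sheds' counts before naming a cause.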